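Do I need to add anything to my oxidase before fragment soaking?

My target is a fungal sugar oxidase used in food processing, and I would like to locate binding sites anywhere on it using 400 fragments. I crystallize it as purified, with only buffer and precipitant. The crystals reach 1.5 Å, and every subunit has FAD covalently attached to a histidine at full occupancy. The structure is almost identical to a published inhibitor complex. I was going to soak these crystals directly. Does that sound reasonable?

It does, so go ahead with the crystals you have.

The time to add something is when a cofactor-dependent enzyme has been crystallized without its cofactor. The loops that normally hold it can then differ between crystals. Because PanDDA searches for departures from the average density, those loops can produce masses of false events even in high-resolution data. The usual answer there is to co-crystallize with saturating cofactor, unless its pocket is the target.

Your FAD is covalently attached and fully occupied. The protein is therefore already in its holo state, and the flavin cannot wash out during a soak. Extra FAD would have no empty cofactor site to fill, so an ordinary workflow will do.

1. Grow more crystals under the present conditions. Leave out sugars and the inhibitor, since they would occupy a pocket you want fragments to explore.
2. Establish solvent tolerance with mock soaks. You could begin at 10% DMSO for 24 hours, reducing the concentration or time if diffraction suffers.
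3. Refine a complete ground-state model against a mock-soaked crystal. Include the FAD linkage, any visible glycans and any partly ordered termini.
4. Collect about 40 solvent-only datasets and some trial fragment soaks, using 100 mM fragment where solubility and the crystals permit. Run PanDDA on these as the routine check that the background is reproducible.
5. Soak and collect the rest of the library under the same conditions, keeping the handling consistent.
6. Inspect each event map and accept a hit when the density fits the soaked compound and the contacts make chemical sense. Look at leftover density beside convincing ligands before discarding it, because a fragment can stabilize a real alternative conformation.

Weak binders may be clear only in the event maps, so record how well each one is supported. If you also want to know whether they inhibit the oxidase, follow up with an activity assay.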